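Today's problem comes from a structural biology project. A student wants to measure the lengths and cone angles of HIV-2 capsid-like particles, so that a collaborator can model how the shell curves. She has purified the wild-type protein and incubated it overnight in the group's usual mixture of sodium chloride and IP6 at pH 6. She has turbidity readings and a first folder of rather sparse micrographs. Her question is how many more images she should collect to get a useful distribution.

What catches a specialist's eye is the pairing of HIV-2 with sodium chloride. That mixture was meant for HIV-1. With her protein, you can go up to three molar, include IP6, wait for days and still expect no lattice. More images will only give her more background.

She needs to change the anion. In one molar glutamate, assembly takes off within minutes, although we don't know why. Either the potassium or the sodium salt will do, but don't count on acetate. She also needs pH 7.0, because at pH 6 she would get mostly little spheres, and a sphere has no cone angle.

So let's build her reaction. With every stock solution at pH 7.0, she pipettes 40 microliters of 2.5 molar potassium glutamate, five of one molar potassium HEPES and two of 50 millimolar IP6. She adds one microliter of water. Last come 52 microliters of protein at ten milligrams per milliliter, making roughly 200 micromolar.

She keeps this at 37 degrees Celsius for an hour, or several if it is slow, and watches absorbance at 350 nanometers against a blank without protein. Before any spinning, she leaves 3.5 microliters on a grid for 90 seconds, then washes and stains with two percent uranyl acetate. The rest gets ten minutes at 16,000 g at room temperature and a wash in full assembly buffer. A gel of total, supernatant and pellet shows how much sedimented, while the microscope shows whether it is ordered.

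Now she can count, starting with at least fifty particles from scattered positions. If cones are scarce, she pushes the protein toward 500 micromolar. Her collaborator must be told the conditions, since they influence shape.

Bear in mind that the evidence is limited and labs disagree. She should test both salts side by side before booking a long imaging session.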